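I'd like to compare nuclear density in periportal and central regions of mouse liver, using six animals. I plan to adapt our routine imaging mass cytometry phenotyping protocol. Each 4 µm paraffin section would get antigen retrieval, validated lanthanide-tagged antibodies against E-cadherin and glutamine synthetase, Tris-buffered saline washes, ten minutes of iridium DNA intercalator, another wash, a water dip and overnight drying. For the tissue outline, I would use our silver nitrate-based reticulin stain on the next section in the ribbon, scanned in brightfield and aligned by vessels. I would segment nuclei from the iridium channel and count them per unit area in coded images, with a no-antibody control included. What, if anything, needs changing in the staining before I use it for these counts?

The instrument registers ions at masses 191 and 193, so let's think about what could put signal there besides nuclei. Silver catches my eye, since a heavy metal deposit could burden the detector. But it goes on the neighbouring section, which only sees a brightfield scanner, so it never enters the plasma. The antibody tags do, and an oxide of lutetium-175 would land at 191. If you use that tag, though, its oxide should be a small fraction of the parent signal, following membranes or cytoplasm, and your no-antibody control would expose it.

Could real nuclei go unseen? Retrieval makes the DNA accessible, and although ten minutes is a short incubation, the section is only 4 µm thick and this is your routine protocol. Counting also needs only contrast against cytoplasm, not saturated binding. The wash and water dip might remove some iridium, but both zones get the same treatment on the same slide. At roughly 1 µm per pixel, hepatocyte nuclei span plenty of pixels, and even small sinusoidal nuclei cover several.

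Then there's the alignment. Individual nuclei won't match reliably between sections, but they needn't, because the nuclei and both zonal markers come from the same ablation. The reticulin only supplies an outline, and portal and central veins run much farther than one section's thickness.

What about nuclear size? Larger polyploid nuclei are more likely to be caught in a slice, and binucleate cells can contribute two profiles. That would matter if you converted to cells per volume, but you're measuring nuclear profiles per area, and a different stain wouldn't alter that geometry.

So I don't see anything in the staining that needs changing. Go ahead with the six animals as planned.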